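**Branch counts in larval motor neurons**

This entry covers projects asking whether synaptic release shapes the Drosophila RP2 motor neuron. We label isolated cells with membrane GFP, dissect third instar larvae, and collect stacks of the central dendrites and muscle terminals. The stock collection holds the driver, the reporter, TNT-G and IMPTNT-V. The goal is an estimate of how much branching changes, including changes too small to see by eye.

1. **Cross a reporter-only group alongside both toxin lines, matching driver and background.** IMPTNT-V can affect branching slightly and may not be fully inactive. Used as the sole reference, it can conceal a small phenotype.

2. **Protect all three groups when microscope time is scarce.** Drop a region instead, since reporter-only larvae set the baseline and IMPTNT-V accounts for transgene expression.

3. **Score dendrites and terminals apart, and check labeling intensity.** Opposing changes can cancel, and weak fluorescence hides branches.

4. **Compare each toxin line with reporter only, then with the other.** Give confidence intervals for all three differences. Any shift of IMPTNT-V toward TNT-G is deducted from the difference between them.

5. **Judge the control first.** Accept it as neutral only when its interval against reporter only excludes a relevant change. Evidence for its effect is sparse, so use your own measurement. Equal shifts in both lines leave residual activity and nonspecific effects unresolved.

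6. **Confirm with Kir2.1 before citing lost activity.** The toxin could hinder growth directly through vesicle trafficking.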